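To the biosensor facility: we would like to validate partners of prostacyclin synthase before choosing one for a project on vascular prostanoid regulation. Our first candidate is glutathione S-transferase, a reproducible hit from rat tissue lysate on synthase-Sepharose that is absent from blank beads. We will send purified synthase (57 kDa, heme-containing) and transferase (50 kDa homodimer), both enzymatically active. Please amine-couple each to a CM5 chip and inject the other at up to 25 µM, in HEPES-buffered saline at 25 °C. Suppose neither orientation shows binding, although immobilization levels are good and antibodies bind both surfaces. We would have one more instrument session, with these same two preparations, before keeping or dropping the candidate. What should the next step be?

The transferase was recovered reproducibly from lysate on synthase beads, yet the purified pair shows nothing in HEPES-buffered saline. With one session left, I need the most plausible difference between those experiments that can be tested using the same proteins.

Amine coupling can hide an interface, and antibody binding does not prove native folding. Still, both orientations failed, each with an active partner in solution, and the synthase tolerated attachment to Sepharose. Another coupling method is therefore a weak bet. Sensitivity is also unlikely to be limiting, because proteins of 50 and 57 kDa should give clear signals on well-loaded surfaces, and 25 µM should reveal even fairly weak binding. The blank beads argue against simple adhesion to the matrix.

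What stayed the same when the orientation was reversed? The transferase was supplied as a dimer each time, so the surface between its subunits was never offered to the synthase. A diluted lysate may contain some free subunits for the beads to collect, whereas concentrated pure protein favours assembly. If the synthase recognizes a lone subunit, both titrations would fail despite good activity and antibody binding. That is a risk, and these facts cannot establish it.

A bridging protein cannot be tested with these preparations, and a freely exchanging cofactor would probably have been lost during bead washing. Monomers, however, can be made on the chip. When a noncovalent dimer is tethered through one subunit, dissociating it lets the other wash away.

I would couple the transferase sparsely, apply a 30 to 60 second pulse of 10 mM glycine, stepping from pH 3 toward pH 2 as needed, then titrate synthase in running buffer. I would require the immobilized signal to roughly halve, and inject an unrelated protein to detect acid-induced stickiness. Specific, concentration-dependent binding would keep the candidate, while a negative on verified monomers would justify dropping it. I am fairly confident in the choice of test, though unsure of its outcome.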